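Anyone counting tumor cells in blood would assume that a cell bearing the leukocyte protein CD45 can be discarded. Some tumor cells bear it as well, however, probably acquired from leukocyte vesicles. They are filed as blood cells, and the tumor count comes out short.

A plant biologist is equally ready to take a pink root nodule as infected by its bacterial partner. On chickpeas treated with cytokinin, growths without those bacteria also become pink, from an unknown pigment, and pad the count. Both rules assign everything with a certain trait to one class, under conditions where two classes have it.

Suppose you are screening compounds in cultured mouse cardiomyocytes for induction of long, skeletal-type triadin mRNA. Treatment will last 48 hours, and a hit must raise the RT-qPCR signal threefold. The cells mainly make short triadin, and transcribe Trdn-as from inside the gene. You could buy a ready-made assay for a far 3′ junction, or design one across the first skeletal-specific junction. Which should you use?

The ready-made assay also sorts by a single trait, and will misfile any other molecule that has it. In mouse heart, the Trdn-as promoter fires in both directions, and its sense product splices an unannotated first exon onto triadin's remaining exons. That RNA corresponds to the uninfected growth. Because the junction admits molecules to the count, whereas CD45 excludes cells, the error is upward. Expect a false baseline that could hold real inducers below your threshold. No melt curve can separate the identical products, so design your own assay.

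1. Locate the internal promoter using cardiac H3K4me3 or open chromatin data.
2. Place the forward primer upstream of it, in the last shared sequence around exon 8, excluding the cardiac-specific end.
3. Place the reverse primer around exons 9–10, so that the product requires splicing.
4. Confirm hits by long-range PCR or protein size, because intermediate isoforms can also contain this junction.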